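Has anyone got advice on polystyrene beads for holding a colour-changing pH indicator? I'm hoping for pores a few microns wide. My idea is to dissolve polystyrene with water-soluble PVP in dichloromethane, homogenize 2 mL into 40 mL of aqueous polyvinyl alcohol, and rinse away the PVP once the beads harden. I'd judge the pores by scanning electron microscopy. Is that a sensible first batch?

I'd start with 0.8 mL, which is 2% of your bath. With the polyester PLGA blended 80/20 with PVP in dichloromethane, pores are micron-scale at 2–2.5%, submicron at 1%, and small or absent from 3%. Polystyrene needn't follow suit, but if it does, your 5% would give nearly dense beads.

Compare 0.4, 0.8, 1.0 and 1.2 mL using one stock, one speed and matching vessels, and image fractured beads too. If an end wins, extend that way. If nothing changes, try more PVP. Otherwise, repeat the best batch and keep its ratio.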